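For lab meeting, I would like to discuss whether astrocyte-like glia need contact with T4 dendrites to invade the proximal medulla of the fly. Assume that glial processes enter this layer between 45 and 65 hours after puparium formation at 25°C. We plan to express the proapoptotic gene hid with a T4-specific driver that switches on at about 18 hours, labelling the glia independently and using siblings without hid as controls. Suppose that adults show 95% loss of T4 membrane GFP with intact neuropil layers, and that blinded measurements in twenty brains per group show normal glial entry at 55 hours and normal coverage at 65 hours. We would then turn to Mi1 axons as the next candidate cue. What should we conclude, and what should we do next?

Normal invasion would follow if glia do not need T4 dendrites, but it would also follow if the dendrites were still there when the glia arrived. So I would ask what your measurements say about the layer at 45 hours.

Some other explanations are easy to set aside. The glia are labelled independently, so their signal does not depend on the cells being killed. Twenty blinded brains per group should reveal a substantial defect, and scoring at 55 as well as 65 hours makes it unlikely that you missed a major delay followed by recovery. Intact layers argue against glia simply spilling into collapsed tissue.

The timing of the ablation remains open. Your driver starts at about 18 hours, but your evidence of loss comes from adults, which emerge at roughly 100 hours. Hid must accumulate and overcome the cell's apoptosis inhibitors, and from general knowledge of fly neurons, sensitivity to it varies with cell type and stage. Dendrites must then fragment and be cleared. The 27 hours before invasion might be enough, but T4 cells dying at 70 hours would give exactly the same adult picture and the same normal glia. Even dying dendrites could offer a contact surface, and astrocyte-like glia can be drawn to neuronal debris. I cannot say that late removal is the more likely outcome, only that your design does not distinguish it from early removal.

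The direct test is to dissect the same cross and its siblings at about 40 to 45 hours and examine T4 membrane in the proximal medulla itself, using antibody staining for GFP to catch faint arbors and fragments. Dying cell bodies would not answer the question. If the layer is already essentially clear, you can be fairly confident that the normal T4 dendritic field is dispensable, and Mi1 becomes a sensible next candidate. If dendrites persist, you need earlier or stronger killing.

For lab meeting, I would report that glia invade normally in animals that eventually lose T4, and I would hold off on Mi1 until you have seen that earlier time point.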